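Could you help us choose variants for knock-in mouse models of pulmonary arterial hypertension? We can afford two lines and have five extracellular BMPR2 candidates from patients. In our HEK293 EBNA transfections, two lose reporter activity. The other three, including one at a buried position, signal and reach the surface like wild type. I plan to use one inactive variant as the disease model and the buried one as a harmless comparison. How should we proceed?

Hold the mouse order until you have tested that comparison allele in other cells. HEK293 EBNA can make a damaging variant look normal by both of your measures, so you could end up breeding two disease models. Better folding in production cells is one untested explanation, which makes a buried substitution worth particular attention. There is too little evidence to say how often this happens.

First, put all five variants into pulmonary endothelial cells and a liver-derived line. Bring along wild type, empty vector, known benign variants, a binding mutant and ideally a mild folding mutant. That last control must look impaired before you trust a host's passes.

Next, establish an unsaturated wild-type response in starved cells, with and without ligand. Use one construct design, reporter and schedule throughout, and stain for surface receptor in each host. After adjusting for transfection, calculate (variant − empty vector)/(wild type − empty vector).

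Finally, draw thresholds from each host's controls. Choose a comparison allele that passes in both and a disease allele that fails in both.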